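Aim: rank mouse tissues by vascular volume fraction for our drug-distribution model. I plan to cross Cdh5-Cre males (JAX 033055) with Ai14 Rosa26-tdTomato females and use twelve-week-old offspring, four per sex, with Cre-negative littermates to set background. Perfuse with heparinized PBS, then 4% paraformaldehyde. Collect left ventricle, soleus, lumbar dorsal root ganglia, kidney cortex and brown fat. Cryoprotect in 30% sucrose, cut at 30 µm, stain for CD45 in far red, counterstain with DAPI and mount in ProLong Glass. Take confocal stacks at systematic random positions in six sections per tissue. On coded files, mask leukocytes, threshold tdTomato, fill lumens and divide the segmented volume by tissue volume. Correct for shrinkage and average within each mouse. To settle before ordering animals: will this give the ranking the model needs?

Everything red and CD45-negative will be counted as vessel here, so I want to know what else could turn red. Ai14 permanently records even brief Cre activity in a cell or its ancestors. Constitutive Cdh5-Cre acts in embryonic blood-forming endothelium and therefore labels many blood cells and resident macrophages. Perfusion and the CD45 mask should handle most of those, and using Cre fathers avoids maternal Cre carryover.

The dorsal root ganglia worry me more. Cdh5 is not wholly confined to endothelium, being expressed in some meningeal cells, and the ganglion's coverings are continuous with the meninges. A transgene may also fire transiently in neural lineages. I cannot be sure whether this line labels sensory neurons or satellite glia, but either would escape the CD45 mask. Cre-negative littermates would reveal nothing, because the unwanted signal itself requires Cre.

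Lumen filling could then magnify the error. Satellite glia form thin shells around large neuronal bodies, as can incompletely masked macrophage processes, and a filling algorithm would treat a closed red shell as a vessel. Neuronal bodies occupy much of the ganglion, while vessels occupy roughly a few percent. Counting even a small share of neurons could therefore double the estimate and move the ganglia up the ranking.

Fixation and sucrose shrink tissues unequally, but that is being corrected. Perfusion can alter capillary diameter, which probably matters mainly for near ties. Kidney and brown fat autofluoresce, although tdTomato is bright and the littermates do measure that background. Mountant curing can flatten sections, but uniform compression largely cancels in a volume ratio.

I see a real risk that tdTomato alone will misrank the ganglia, though I am only moderately sure that nonvascular labeling will be substantial. I would make one change: stain all five tissues for an independent endothelial marker, such as CD31 in the free green channel, and fill and count only profiles it confirms as vessels. With that, I would expect a usable ranking.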